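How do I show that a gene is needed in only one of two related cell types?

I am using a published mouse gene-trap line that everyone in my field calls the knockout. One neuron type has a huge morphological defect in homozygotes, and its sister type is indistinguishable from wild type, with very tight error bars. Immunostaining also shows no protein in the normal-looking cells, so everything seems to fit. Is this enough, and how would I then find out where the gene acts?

So far you can say only that no defect was detected in the sister cells with this allele. Traps usually leave the coding exons intact, and splicing around the cassette can preserve some function. A sensitive cell type then fails spectacularly while a tolerant one looks perfect, although both need the gene. Tight error bars cannot reveal this. You need a verified germline deletion.

1. Obtain a floxed allele whose recombination disrupts the coding sequence early, and cross carrier males to Sox2-Cre females.
2. Identify pups with the deletion and backcross for about five generations to lose Cre and standardize the background.
3. Intercross heterozygotes. If viability is normal, 40 pups give about a 90% chance of at least six nulls and six wild types.
4. Confirm that the protein is gone by western blot, using a validated antibody or epitope tag.
5. Compare deletion, trap and wild type at the same age and on the same background, for every cell type and readout. This is the decisive step, because a sister cell defect in the deletion means the requirement is shared. Analyze heterozygotes separately, as losing one copy can matter.
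6. Assay the trap for correctly spliced transcript and full-length protein. Otherwise residual function is merely inferred.
7. Recheck your negative stain across development with a tagged allele or single-cell sequencing. Image entire cells, since a slice through the soma can miss protein near the dendrites.

To find the source of the protein, delete the gene in candidate populations separately and together, and compare severity with the null, because neighbors can compensate by raising expression. Pair the floxed allele with the deletion and use deletion heterozygotes as the baseline. A trap might add effects of its own, though evidence for that is thin, and step 5 helps you check.

Some traps are true nulls. If yours matches the deletion, carry on using it.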